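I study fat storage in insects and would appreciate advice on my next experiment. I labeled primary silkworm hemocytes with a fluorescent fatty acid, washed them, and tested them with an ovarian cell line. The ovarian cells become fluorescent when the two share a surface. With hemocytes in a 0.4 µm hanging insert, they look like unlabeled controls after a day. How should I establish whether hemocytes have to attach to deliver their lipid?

Fluorescence below an insert appears only when donors release label, its carrier crosses the pores, and recipients take it up. Your dark wells could reflect failure at the crossing, since large vesicles and budded droplets may stay above the membrane. The evidence for this comes from a single mammalian cell pairing, with size inferred, so test it in your cells.

Collect dye-free medium after 24 hours on labeled, washed hemocytes. Clear it at 300 × g for five minutes, retain any floating fat, and inspect it for remaining cells. Add 500 µL, fresh and unfiltered, to each recipient well of a 24-well plate. Alongside, run inserts at matching cell ratios, the final hemocyte wash, and some of the same medium passed through a 0.4 µm filter. Check for internal label by confocal microscopy at 6 and 24 hours.

Uptake from unfiltered medium above the wash control means attachment is unnecessary. After subtracting background, calculate the share lost to filtration as 1 − (filtered signal / unfiltered signal). A large loss suggests bulky carriers, provided albumin-bound probe alone passes the filter without sticking.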